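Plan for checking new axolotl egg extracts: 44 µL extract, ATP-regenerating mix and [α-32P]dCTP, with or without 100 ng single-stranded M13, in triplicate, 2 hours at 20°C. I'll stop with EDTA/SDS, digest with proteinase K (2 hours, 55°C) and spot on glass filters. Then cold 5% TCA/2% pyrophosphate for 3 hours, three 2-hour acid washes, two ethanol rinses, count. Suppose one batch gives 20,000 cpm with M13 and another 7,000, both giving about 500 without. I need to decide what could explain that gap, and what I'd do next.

The gap is a real threefold difference in M13-dependent label incorporation, 19,500 versus 6,500 cpm net. Either one batch makes more DNA, or the other dilutes the tracer with a larger endogenous dCTP pool.

Could trapped nucleotide or labelled extract material account for it? Both would appear without M13 too, and those filters read only 500 cpm in each batch. Adding 100 ng of DNA barely changes the precipitate, so after this digestion and washing they cannot explain 13,000 cpm.

Synthesis could differ through egg quality, extract dilution or template degradation. However, with no unlabelled dCTP added, each extract sets its own specific activity, so equal synthesis could also give unequal counts.

Next I'll run both batches side by side, sampling at 15, 30, 60 and 120 minutes, with several known additions of unlabelled dCTP. The fall in labelling will estimate each pool, letting me convert the fraction incorporated into picomoles. If the gap disappears, it was isotope dilution. If it persists, I'll use the more active batch.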